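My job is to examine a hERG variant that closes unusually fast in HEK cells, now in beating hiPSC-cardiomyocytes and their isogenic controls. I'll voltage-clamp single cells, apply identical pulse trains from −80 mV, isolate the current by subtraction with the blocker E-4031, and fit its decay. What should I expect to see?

Overlapping currents are the obvious worry, but the subtraction deals with those. More interesting is that I'm imposing a rhythm on both groups, and a measuring tool can reshape its subject. A genetic line used to label fly neurons can apparently shorten their branches.

Pacing beating clusters can hide a difference in action potential duration, probably by pre-empting differences in late-diastolic voltage. That needs the voltage to be free to wander and influence the readout. Under clamp, I dictate it, and read channel closing directly.

If the variant behaves as it does in HEK cells, I expect faster decay, even with equal current density. I'll run the standard trains and compare time constants at matching voltages.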